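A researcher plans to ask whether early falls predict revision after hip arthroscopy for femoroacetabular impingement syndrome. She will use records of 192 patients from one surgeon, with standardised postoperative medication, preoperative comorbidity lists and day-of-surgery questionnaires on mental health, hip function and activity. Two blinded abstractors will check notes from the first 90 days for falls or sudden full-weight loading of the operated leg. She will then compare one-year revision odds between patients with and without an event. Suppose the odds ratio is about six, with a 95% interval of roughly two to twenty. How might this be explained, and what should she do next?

A fall or sudden load in the first 90 days acts on a healing capsule, labral repair and reshaped femoral neck. Disruption of these could cause persistent pain or instability, giving a direct route to revision.

Baseline differences offer another explanation, since patients with poorer function, mental health, vision or hearing, or different activity levels, might both fall more and fare worse. The size required matters. If revision is uncommon, so that odds approximate risks, a confounder equally associated with falls and revision would need roughly elevenfold associations with each to explain a ratio of six, and about 3.4-fold associations to explain the lower limit of two. Questionnaire differences plausibly carry associations of roughly 1.5 to two, and a factor doubling both inflates the ratio by only about a third at most. Sensory impairment is uncommon in this typically young population, and surgeon and medication are held constant. Confounding could therefore trim the estimate but is unlikely to have created it.

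The records could also contribute. An already failing hip may give way, or prompt questions that uncover a stumble which would otherwise go unrecorded, and blinded abstraction cannot correct that. Notes written before revision was considered limit this problem, and the sequence of symptoms can be checked.

The likeliest reading is that early events really do predict revision, plausibly through injury to healing tissue, although the magnitude is imprecise and causation is not proved. She should next compare the groups on the baseline data already collected and adjust using a propensity score or very few covariates in a penalised model, expecting the association to persist. She should then check whether patients were recovering well before the event and whether revision findings show capsular or labral disruption. Confirmation in a prospective cohort with other surgeons should follow, with fall-prevention advice reasonable meanwhile.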